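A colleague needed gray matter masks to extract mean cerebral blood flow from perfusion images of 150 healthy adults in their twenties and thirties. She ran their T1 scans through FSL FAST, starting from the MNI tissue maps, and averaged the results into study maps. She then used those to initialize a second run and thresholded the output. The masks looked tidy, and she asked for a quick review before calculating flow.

Rebuild the study maps from segmentations made without priors before extracting flow. An MNI start can cause FAST to label gray matter as white, even in young adults. Pooling those outputs passes some of the error on, which can change the voxels your masks include.

For each decade, warp the prior-free partial volume maps to that group's own template and average tissue by tissue. Register the resulting priors to each participant and supply them through `-A` and `-a`. Add `-P`, which your second run lacked, so they guide the final classification too. Then remake the masks.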